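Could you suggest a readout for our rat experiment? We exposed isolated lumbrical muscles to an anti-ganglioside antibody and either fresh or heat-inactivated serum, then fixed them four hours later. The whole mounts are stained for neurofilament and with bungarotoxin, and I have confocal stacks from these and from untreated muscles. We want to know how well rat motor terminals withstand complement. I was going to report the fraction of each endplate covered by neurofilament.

First look at what injury does to the stain. Damaged neurofilament can break into pieces that remain over the endplate, so a badly injured terminal may have ordinary coverage. The evidence for this is limited and comes from mice, so compare spare injured and untreated rat muscles. If the stain simply clears, coverage is adequate. If it breaks up, proceed as follows.

1. Save reference images and fix three definitions. Normal means continuous, well-defined branches, fragmented means disconnected pieces of any brightness, and absent means nothing above background.
2. Code the files and choose at least 100 endplates per rat in each condition, viewing only bungarotoxin.
3. Classify each terminal, following doubtful gaps through the stack.
4. Calculate 100 × normal / (normal + fragmented + absent) as your primary outcome, with rats as replicates. Counting fragments as injury is the decision that matters most.
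5. Report all three classes, with coverage secondary.

Untreated muscles should score overwhelmingly normal, and a second blinded reader should agree with you. Also confirm that antibody deposition is similar under both serum conditions.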